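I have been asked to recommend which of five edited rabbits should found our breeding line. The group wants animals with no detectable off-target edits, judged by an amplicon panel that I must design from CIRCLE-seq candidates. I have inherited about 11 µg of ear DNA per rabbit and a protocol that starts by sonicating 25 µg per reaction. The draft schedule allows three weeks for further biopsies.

My recommendation depends on the panel, and the panel depends on getting enough circles. More biopsies might be unnecessary, since that 25 µg assumes sonication, and fragmenting with enzymes can recover several times more. I'll first digest 4 µg of spare rabbit DNA, free of EDTA, to about 300 bp and take it through to purified circles. Output mass over input mass gives my recovery. A reaction plus its control then needs 500 ng divided by that number. The supporting evidence is sparse, so I'll cancel the biopsies only if my answer fits within 11 µg.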